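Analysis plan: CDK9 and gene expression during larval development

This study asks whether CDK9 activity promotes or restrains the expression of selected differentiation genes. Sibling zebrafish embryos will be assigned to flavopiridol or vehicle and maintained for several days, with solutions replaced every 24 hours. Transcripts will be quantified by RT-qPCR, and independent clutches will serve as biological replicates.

Final expression will not determine the direction of regulation, because inhibition can wane despite redosing. Paired RNA and protein samples will be taken three hours into exposure and daily through harvest. Target activity will be estimated as polymerase II phospho-Ser2, normalised to total polymerase, relative to same-age controls. The primary comparison will use the earliest RNA collected with this ratio clearly below one. Subsequent reversals will be flagged as possible rebound, even where phosphorylation remains suppressed. Clutches lacking early samples will support conclusions about prolonged exposure only.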